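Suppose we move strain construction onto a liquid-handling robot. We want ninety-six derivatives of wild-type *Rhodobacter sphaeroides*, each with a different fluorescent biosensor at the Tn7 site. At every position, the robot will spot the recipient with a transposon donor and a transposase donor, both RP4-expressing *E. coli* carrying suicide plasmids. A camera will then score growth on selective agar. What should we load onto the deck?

Load a fourth culture, a conjugal helper carrying pEVS104, and put it in every spot. You might think two RP4 donors would suffice. Yet in the wild-type background where this has been examined, that mating can yield nothing, while adding the helper brings back integrants. We don't know why. A robot sets up the same mating, so you risk ninety-six blanks. If colonies remain rare, pre-express tnsABCD in the recipient from the curable replicating plasmid pTNS++, which substantially improves on three-strain delivery. But program the helper into run one.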